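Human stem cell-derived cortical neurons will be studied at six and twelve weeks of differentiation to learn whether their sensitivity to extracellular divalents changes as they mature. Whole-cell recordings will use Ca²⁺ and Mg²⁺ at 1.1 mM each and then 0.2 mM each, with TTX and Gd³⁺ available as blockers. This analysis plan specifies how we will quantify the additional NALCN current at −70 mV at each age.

Rationale. We will derive the primary outcome from current at −100 mV. In neocortical cultures, lowering divalents can bring on a voltage-dependent outward current that shares NALCN's sensitivity to Gd³⁺ and may hide up to about two thirds of its resting signal. A developmental change in that current could be mistaken for a change in NALCN. The evidence comes from one preparation, so we will test for it at both ages, whichever internal solution is used.

Acquisition. All baths will contain 1 µM TTX. Cells will be stepped from −70 mV for 50 ms to each 10 mV level between −100 and −50 mV, with no leak subtraction. We will run this series in both divalent solutions, then in both with 10 µM Gd³⁺.

Calculation. Using means from the final 5 ms, we will obtain each cell's difference current:

D(V) = (low − normal) without Gd³⁺ − (low − normal) with Gd³⁺.

The resting gain will be D(−100) × (−70 − E)/(−100 − E), or 0.7 × D(−100) for E = 0 mV. We will tabulate it alongside the observed D(−70).

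Decision rules. Contamination will be recorded if D(V) reverses well negative of 0 mV or if subtracted sweeps show outward current rising and fading at −60 to −50 mV. The anchor will be accepted only if D(V)/(V − E) is stable across the lowest voltages. Failing that, we will extend the range downward and list the estimate as unresolved. Where D(V) is linear with a projected reversal near 0 mV, the resting measurement will suffice.

Interpretation. Scaled values will be presented as rough estimates that can err in either direction. They presume ohmic behavior, whereas NALCN in cell lines can conduct less when hyperpolarized. The true gain could thus be almost three times larger, and a lower anchor could widen the error. We will inspect sweeps for inward decay, recognizing that neither its absence nor a plateau establishes constant conductance up to rest. Gd³⁺ is also nonselective, so definite assignment to NALCN will await genetic removal.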